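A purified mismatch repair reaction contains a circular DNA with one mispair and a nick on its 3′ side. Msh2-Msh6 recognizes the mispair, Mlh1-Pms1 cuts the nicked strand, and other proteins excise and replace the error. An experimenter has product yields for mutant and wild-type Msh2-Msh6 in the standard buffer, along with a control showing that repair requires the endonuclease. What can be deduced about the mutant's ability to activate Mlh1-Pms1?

Product appears whenever enough incision occurs, so requiring the endonuclease does not imply activating it normally. Incision depends on protein contacts, which lower salt plausibly stabilizes. Hence 100 mM KCl can completely conceal a defect visible at 140 mM.

It follows that salt must be varied. Measure repair and nicking at both totals, counting storage buffers, and calculate (mutant − background)/(wild type − background) for each. Provided wild type stays active, a falling ratio reveals a salt-sensitive defect. The mechanism is unproven and the evidence covers one mutant, so check apparent proficiency genetically.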